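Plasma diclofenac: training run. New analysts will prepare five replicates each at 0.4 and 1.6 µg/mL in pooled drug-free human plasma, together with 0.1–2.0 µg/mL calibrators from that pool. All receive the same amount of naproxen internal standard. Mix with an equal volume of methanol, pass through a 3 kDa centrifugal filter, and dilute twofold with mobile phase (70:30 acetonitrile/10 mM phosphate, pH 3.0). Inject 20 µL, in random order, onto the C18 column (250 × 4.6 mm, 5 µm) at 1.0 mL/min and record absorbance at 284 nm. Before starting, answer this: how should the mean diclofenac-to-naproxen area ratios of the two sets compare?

Methanol denatures plasma proteins and releases bound drug, the filter retains the proteins, and naproxen corrects for shared volume losses. Small ultraviolet-absorbing compounds, such as urate, also pass through. Could they distort the peaks? They would have to coelute, but most are polar and leave near the solvent front, whereas both drugs are largely uncharged at pH 3.0 and are retained longer. The calibrators also share the plasma pool, so any constant background under diclofenac would show as an intercept.

With naproxen fixed, the area ratio follows diclofenac concentration. The 1.6 µg/mL set should therefore give about four times the mean ratio of the 0.4 µg/mL set.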